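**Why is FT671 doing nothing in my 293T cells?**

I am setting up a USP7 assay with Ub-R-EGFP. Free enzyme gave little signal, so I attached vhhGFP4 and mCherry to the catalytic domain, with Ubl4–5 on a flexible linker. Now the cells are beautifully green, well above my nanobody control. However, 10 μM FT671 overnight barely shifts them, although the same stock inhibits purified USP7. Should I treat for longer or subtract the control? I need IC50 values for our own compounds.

Most people treat the nanobody control as background, but it misses much of the signal that survives inhibition. Even dead USP7 can stabilize this reporter almost fully when attached to unmodified vhhGFP4. Your FT671 may be working perfectly. Longer treatment will not remove that protection, and subtracting it leaves almost no window. Physical shielding is a possible explanation, though it is unproven.

Since your free enzyme needs recruitment, keep the tether and weaken it.

1. **Make R35Q in the nanobody.** This is the main fix. Numbering schemes differ, so look for the arginine directly before framework 2's conserved tryptophan. Keep the order nanobody, mCherry, USP7. Expect nanobody-only stabilization to fall roughly fiftyfold and active rescue only by half. E103Q is your backup. Together they weaken binding too much, while S33A and Y37A do too little.

2. **Build three versions of each candidate.** You need active USP7, catalytically dead USP7 and no USP7.

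3. **Account for expression.** Divide transfected cells into logarithmic mCherry bins, then fit a four-parameter logistic to mean EGFP versus mean mCherry. Set an EGFP threshold using untransfected cells and read off the mCherry value, M, where each curve crosses it. Calculate relative activity as M(reference)/M(test).

4. **Pick the best active-to-dead separation that retains a strong signal.** If dead enzyme is still bright, loosen binding further. If active enzyme looks like your free construct, you have overshot. Now check that FT671 lowers EGFP.

5. **Run your compounds in stable pools.** Dose a dilution series for 16–24 hours, normalize EGFP to untreated cells and fit the IC50. A good setup can offer around a twentyfold window. Use a second tethered enzyme, such as USP28, to flag nonspecific effects.

The evidence covers only truncated USP7 and USP28 in 293T cells, so repeat the dead-enzyme comparison if you change systems. This readout relies on K48-linked chains and skips natural substrate recognition. Your cellular IC50 values may also be hundreds of times higher than the biochemical ones.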